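When a result repeats, what have you learned? Simulate a ring-shaped peptide several times, and every run may settle into the same wrong shape. Escaping requires neighbouring backbone angles to flip together, and the protocol never gets them over that barrier. A hotter protocol can give another answer.

Or measure how long retinal cells fluoresce. Summing each cell's photons gives longer lifetimes than fitting small patches, possibly because sparse counts miss the last of the glow. Yet both methods pass their fit checks. In each case, a procedure can look sound from within and still disagree with another.

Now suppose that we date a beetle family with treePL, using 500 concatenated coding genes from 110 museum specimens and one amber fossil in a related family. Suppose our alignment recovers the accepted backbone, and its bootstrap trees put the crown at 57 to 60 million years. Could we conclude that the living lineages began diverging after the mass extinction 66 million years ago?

Those replicates share an alignment as the peptide runs share a protocol, so their agreement cannot test it. And the familiar backbone is like the good fluorescence fit, a check that quite different answers could pass. Dates depend on relative branch lengths, which can change while relationships stay put. Our six-million-year margin may be imaginary.

So we can't conclude it yet. In plants, reprocessing the same reads under the same fossil can add more than half to a treePL age. That evidence is narrow, and for beetles it gives us a suspicion with no direction. To settle it, align the loci in two ways, including a codon-aware one. Filter each at three completeness levels, keeping the species that define the crown and calibrated nodes. Redo branch lengths, smoothing and bootstrap dating for all six, leaving the fossil alone. Report the spread, and if it crosses 66, say that the order of events is unresolved.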